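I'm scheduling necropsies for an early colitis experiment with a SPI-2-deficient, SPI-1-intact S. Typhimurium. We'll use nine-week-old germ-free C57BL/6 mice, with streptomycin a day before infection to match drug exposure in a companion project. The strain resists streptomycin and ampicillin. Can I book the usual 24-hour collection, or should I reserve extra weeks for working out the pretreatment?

Drug carryover won't threaten the inoculum, since your strain is resistant. What catches my eye is an early host response measured after an antibiotic, because the residents that a drug spares can shape that response. In conventionally colonized mice, this mutant may grow densely after streptomycin yet provoke little day-one inflammation, whereas ampicillin gives much more.

Whatever the unknown trigger is, that difference requires a microbiota. Your mice are germ-free, so neither drug has a community to reshape, and the gap between them disappears. Time spent comparing pretreatments would gain you nothing. Keep streptomycin for the sake of matching, and book the collection for 24 hours after infection.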